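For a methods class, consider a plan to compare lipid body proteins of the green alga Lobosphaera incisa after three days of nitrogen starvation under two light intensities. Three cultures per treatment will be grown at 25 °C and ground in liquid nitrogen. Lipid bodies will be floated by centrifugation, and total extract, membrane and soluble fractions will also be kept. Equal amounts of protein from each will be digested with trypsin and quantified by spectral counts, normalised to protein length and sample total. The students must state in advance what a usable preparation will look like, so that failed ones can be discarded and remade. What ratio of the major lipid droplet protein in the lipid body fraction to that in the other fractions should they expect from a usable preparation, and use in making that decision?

It is tempting to ask for tenfold enrichment or more, since this protein coats the structures we are floating. But we should check what the ratio measures before discarding anything on its strength.

Length normalisation is harmless, because it cancels for the same protein. Equal loading and normalisation to sample total matter more, because they mean we compare the protein's share of each fraction, rather than how much we recovered.

After three days without nitrogen, these cells should be rich in lipid bodies and depleted of photosynthetic protein, so the marker may already be prominent in the total extract. Purely as an illustration, if it makes up 20% of pure lipid body protein and 5% of total protein, a perfect preparation gives 20/5 = 4-fold enrichment. If it makes up 1% of the total, identical purity gives 20/1 = 20-fold. Light intensity could shift exactly that denominator, so a fixed cutoff might reject good preparations from one treatment preferentially.

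Could we use the membrane and soluble fractions instead? We cannot assume they are free of marker. Grinding may rupture droplets and send their coats into the pellet, small droplets may fail to float, and some marker may reside on the endoplasmic reticulum. Spectral counts also tend to compress differences for abundant proteins, while near-zero counts make ratios unstable. Three replicates would not remove these biases.

So could a good preparation show little enrichment? It could, and a contaminated one could show plenty if the comparison fraction held little marker. We need evidence about what flotation removed, and the same runs provide it through photosystem, Rubisco, mitochondrial and ribosomal proteins.

We should therefore set no marker ratio as a pass mark. We would define a usable preparation in advance as a distinct floating layer with the major lipid droplet protein among its most abundant proteins, and with those contaminant groups depleted relative to its own total extract. We expect enrichment, possibly only a few-fold, and would record it without discarding on it. We can be confident that these facts justify no fixed cutoff, but much less sure what ratio the students will see.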